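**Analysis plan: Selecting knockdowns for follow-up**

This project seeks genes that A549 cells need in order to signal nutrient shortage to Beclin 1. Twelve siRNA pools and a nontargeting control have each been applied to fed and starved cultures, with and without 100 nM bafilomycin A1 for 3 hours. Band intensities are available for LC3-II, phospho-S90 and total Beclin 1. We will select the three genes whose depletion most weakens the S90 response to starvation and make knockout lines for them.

Phospho-S90 in these lysates has two inducers: starvation and bafilomycin itself, which acts even in fed cells, probably through reactive oxygen species. A knockdown that heightens the drug response could thus raise the fed reference and falsely appear to weaken starvation signaling.

We will therefore rank genes using drug-free samples exclusively. With P defined as phospho-S90/total Beclin 1, we will divide each knockdown's P(starved)/P(fed) by the nontargeting control's ratio and advance the three lowest. Because the drug effect's magnitude is poorly characterized, we will report P(fed with bafilomycin)/P(fed) separately for every pool.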